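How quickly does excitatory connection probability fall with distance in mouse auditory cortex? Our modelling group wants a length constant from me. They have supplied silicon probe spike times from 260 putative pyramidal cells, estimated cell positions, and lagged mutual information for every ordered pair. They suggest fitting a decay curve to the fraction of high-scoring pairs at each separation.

I should drop negatively correlated pairs before fitting anything. Predicting silence earns information too, so mostly unconnected pairs could fill the top ranks, and my curve would describe their spacing. I'll compute each pair's lagged Pearson correlation, retain the positives, then threshold. A badly chosen lag could also flip real synapses negative, and delays probably vary with distance. Provided our timing is precise, I'll therefore begin with a lag sweep in 1 ms bins and use the sign at each correlogram's peak. Since that combination is unproven, I'll confirm it recovers a simulated length constant.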